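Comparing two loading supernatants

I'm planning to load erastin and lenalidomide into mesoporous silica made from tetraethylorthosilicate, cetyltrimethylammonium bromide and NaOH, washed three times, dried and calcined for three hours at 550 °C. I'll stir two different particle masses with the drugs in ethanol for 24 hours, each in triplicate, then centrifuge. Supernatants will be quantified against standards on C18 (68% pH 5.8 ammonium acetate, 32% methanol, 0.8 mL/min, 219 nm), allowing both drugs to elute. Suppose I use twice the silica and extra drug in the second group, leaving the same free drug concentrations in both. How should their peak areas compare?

Let's start with what reaches the detector. We inject only supernatant, so each peak area follows that drug's free concentration, regardless of how much sits in the pellet. Doubling the silica matters only if it adds something to the liquid.

Could particle ingredients overlap or shift a peak? The obvious candidate is cetyltrimethylammonium bromide, since bromide absorbs in the low UV and the surfactant can alter retention on C18. We would need appreciable amounts to survive, though, and we have washed three times and calcined at 550 °C for three hours. Washing removes most of the bromide and alkali, and calcination burns out the template and residual ethoxy groups. Any trace of bromide would run near the solvent front. Silica itself barely dissolves in ethanol, has no useful absorbance at 219 nm and is spun down. Twice such a small background should still be negligible beside drug at loading concentrations.

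With the same dilution and injection volume, and readings within the calibrated range, we should see the same erastin area in both groups and the same lenalidomide area in both groups, within ordinary precision. The extra drug in the second group is with the particles, and we recover that amount by subtracting free drug from drug added.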